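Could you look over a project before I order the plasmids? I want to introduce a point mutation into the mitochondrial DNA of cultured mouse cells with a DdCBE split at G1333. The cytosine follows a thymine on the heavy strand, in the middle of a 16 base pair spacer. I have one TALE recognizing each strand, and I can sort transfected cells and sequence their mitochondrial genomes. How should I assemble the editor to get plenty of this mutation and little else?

Fuse G1333-C to your light-strand TALE, the one recognizing the strand opposite your cytosine, and G1333-N to the heavy-strand TALE. The halves are not interchangeable, because their placement influences which strand gets edited. This default rests on one mouse cell line, so check it against the swapped pair.

Then compare genome-wide off-target editing with untreated cells. If it is high, reduce expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, a T2A link between the monomers, or both. Together they can bring it to about background. Recheck your intended edit, which may also drop.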